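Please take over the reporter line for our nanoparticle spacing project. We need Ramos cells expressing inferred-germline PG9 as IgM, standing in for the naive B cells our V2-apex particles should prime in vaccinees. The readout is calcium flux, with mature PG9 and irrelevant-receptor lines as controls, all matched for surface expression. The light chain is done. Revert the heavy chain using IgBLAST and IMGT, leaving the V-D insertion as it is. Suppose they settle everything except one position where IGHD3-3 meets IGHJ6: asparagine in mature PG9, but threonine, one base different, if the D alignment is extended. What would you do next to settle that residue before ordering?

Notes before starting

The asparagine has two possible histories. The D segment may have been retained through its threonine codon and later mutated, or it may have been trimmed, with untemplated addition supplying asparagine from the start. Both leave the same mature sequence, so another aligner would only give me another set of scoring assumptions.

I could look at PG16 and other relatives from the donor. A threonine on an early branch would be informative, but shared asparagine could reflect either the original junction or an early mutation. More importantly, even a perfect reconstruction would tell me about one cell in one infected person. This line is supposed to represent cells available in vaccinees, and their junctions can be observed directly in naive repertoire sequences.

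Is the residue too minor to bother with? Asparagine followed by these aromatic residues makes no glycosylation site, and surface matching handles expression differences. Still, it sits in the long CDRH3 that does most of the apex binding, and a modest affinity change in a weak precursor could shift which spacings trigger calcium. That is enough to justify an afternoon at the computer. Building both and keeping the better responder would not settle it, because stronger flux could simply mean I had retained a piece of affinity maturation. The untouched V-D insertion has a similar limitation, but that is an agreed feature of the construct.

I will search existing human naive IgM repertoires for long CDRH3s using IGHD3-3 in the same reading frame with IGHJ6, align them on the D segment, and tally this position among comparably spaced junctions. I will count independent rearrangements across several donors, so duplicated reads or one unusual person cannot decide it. Does the answer have to be one of my two candidates? They are only the possible histories of one donor's rearrangement. In other people the D end is trimmed by different amounts, different bases are added, and IGHJ6 can reach this position with its own sequence. A third residue could easily be commoner than either, with tyrosine a plausible one because that J begins with a run of them. Comparing only asparagine with threonine would risk building a receptor whose junction few vaccinees carry.

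So I will leave the position as a wildcard, keep the D motif and J-encoded end at PG9's spacing, leave the V-D side unconstrained in the search, and count all twenty amino acids. Only the counts can say which wins. I will order the most frequent residue, even if it is neither candidate and seems likely to weaken binding, after checking that it stays ahead when any one donor is dropped. If the counts are sparse or nearly tied, the construct record will mark the choice as uncertain.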